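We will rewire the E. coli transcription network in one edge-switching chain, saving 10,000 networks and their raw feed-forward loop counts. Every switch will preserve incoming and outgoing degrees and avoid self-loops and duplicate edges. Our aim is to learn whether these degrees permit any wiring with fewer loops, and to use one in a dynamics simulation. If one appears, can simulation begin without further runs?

Relying on one run would normally concern me, because samples with a common history can understate variation. Edge-switched networks can be so correlated that even 10,000 give very different significance on a rerun, which is why enrichment claims need independent chains.

That failure matters only when a conclusion depends on how often something occurs. You ask whether it can occur at all. Your chain may well linger, but each network in it is valid, and one with fewer loops proves the point whatever another seed produces. Raw counts are also the right measure, since a lower concentration could merely reflect more subgraphs of other kinds.

Keep the single chain. Once it yields a network with fewer loops, save that edge list, report both counts and begin the simulation.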